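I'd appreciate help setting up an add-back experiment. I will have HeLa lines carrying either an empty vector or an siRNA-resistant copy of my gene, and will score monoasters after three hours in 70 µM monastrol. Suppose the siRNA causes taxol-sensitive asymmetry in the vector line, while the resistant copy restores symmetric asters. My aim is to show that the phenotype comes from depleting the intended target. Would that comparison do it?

Yes, that is the right comparison. Treat each line with control and targeting siRNA, giving four conditions. Blot to confirm that the endogenous protein falls and the resistant version persists, ideally near its normal level. Apply monastrol to all four together, score coded slides, and compare the asymmetric fractions across independent repeats. The resistant line with control siRNA shows whether the construct disturbs symmetry by itself.

Monoasters mislead when they are used to decide whether a protein promotes or restrains growth. In HeLa cells, depletion of the promoter DRG1 mimics what is expected from losing a restraint. Labs' findings on this differ, so before any future claim about growth, check EB3 comet speeds with and without depletion and seek independent evidence of the protein's role.

Your question is about specificity, and restoring the target should reverse an on-target defect whichever way the protein acts. You need no additional assay for that. If the construct brings asymmetry back to the control level, go ahead and report the phenotype as specific to your gene.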